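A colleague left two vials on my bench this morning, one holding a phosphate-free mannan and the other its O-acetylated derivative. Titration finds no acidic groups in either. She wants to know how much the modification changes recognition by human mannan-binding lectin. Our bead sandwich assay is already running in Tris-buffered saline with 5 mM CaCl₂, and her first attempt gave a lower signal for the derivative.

I would worry about this buffer if the derivative were carboxylated, since 5 mM calcium can then overstate its loss of binding and higher levels can win some back. But acetylation adds neutral esters, and neither vial contains acidic groups, so I have no reason to add a calcium series. I will keep our normal buffer, dilute both polymers below saturation, and include blanks and an excess-EDTA control. Then I will report how much derivative is needed, relative to the parent, to reach the same blank-corrected signal.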